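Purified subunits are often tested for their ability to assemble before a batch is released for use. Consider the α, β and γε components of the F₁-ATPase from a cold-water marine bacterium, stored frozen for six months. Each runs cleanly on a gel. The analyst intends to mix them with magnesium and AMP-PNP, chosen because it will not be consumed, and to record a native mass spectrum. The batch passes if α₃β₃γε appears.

This test could reject good protein. Even where assembly requires no hydrolysis, AMP-PNP can leave α₂β₂γε as the largest detectable complex, because incorporation of the third αβ pair appears unusually sensitive to what occupies the nucleotide site.

Divide the batch among five reactions containing ATP, ADP, ATPγS, AMP-PNP or no nucleotide. Incubate α, β and γε at 3:3:1 for one hour at 4 °C, using 2 mM nucleotide and 2 mM MgCl₂. Retain both additives in the ammonium acetate measurement buffer, since diluting them dissociates the complexes.

Calculate M(n) = M(γε) + n[M(α) + M(β)] for n = 1, 2 and 3, including tags and allowing for loss of ε. Record the highest n for each reaction. If ATP gives three pairs and AMP-PNP gives two under the same gentle settings, the subunits are competent to assemble. If ATP also fails, the spectra cannot implicate the analogue.

Evidence for this effect is narrow, and laboratories report mixed results. Check it in your own enzyme before choosing a nucleotide for routine testing.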